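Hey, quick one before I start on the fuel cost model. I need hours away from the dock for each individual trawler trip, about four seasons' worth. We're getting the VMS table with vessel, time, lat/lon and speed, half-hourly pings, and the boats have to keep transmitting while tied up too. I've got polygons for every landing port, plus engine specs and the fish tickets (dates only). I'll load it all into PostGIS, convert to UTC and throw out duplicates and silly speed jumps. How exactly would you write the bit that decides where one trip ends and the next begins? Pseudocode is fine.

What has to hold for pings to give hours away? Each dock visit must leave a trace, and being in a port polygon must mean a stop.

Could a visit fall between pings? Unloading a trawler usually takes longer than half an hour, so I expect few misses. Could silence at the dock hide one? The boats have to keep transmitting, but I would be treating a requirement as a description of the table. Are they the same? Logic can't settle that. Limited experimental evidence suggests that, even under such rules, something like one trip in eight can lack an in-port ping at its start or end. Polygons alone then merge trips, sometimes more than doubling the hours. A quick tally of gaps near ports will show how common silence is here.

Could I just split each gap in the middle? That would charge dock time as fuel-burning time. I need to infer the stop and the travel separately.

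So how would I write it? Order pings by vessel and time, and accept slow pings inside polygons as visible calls. For each gap, get the distances to the candidate port before and after, d1 and d2. With transit speed v, set spare = gap − (d1 + d2)/v. If the boat was inbound, returns outbound and spare allows a stop, insert a call. Tune the distance and spare-time limits per port on known trips, and confirm with a ticket for a reachable port.

Then arrival = last ping + d1/v, and departure = next ping − d2/v. Hours away run from each departure to the following arrival.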